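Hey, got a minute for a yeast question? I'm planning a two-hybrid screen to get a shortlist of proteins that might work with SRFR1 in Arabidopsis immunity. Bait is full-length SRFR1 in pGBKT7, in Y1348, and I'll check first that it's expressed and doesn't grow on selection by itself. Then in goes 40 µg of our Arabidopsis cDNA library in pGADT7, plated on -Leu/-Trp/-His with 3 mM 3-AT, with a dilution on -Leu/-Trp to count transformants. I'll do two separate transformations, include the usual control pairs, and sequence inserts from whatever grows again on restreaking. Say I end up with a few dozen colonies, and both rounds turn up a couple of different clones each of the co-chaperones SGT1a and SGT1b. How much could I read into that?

Let's ask what separates a winning colony from our controls. The bait-only test tells us SRFR1 doesn't switch on HIS3, and the standard pairs tell us the system works. Neither contains the SGT1 prey, so could that prey give growth with any bait, or could the colony just carry a lucky yeast mutation? Mutations would pick up random inserts, so they hardly explain different clones of both paralogues in two transformations. Prey self-activation would repeat, but it needs the fusion to reach the reporter promoter without SRFR1, and we have no particular reason to expect that of SGT1.

Next, both rounds use the same library, so its biases won't cancel. Could SGT1 simply be very abundant? Even at a generous one clone in a thousand, a few dozen random colonies would include roughly 0.04 SGT1 clones. We have several per round, with different inserts, so abundance alone falls far short.

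The more serious alternative is that a co-chaperone recognises a large, imperfectly folded bait, perhaps through yeast Hsp90. Our expression check wouldn't reveal that. However, SGT1 is a fairly selective adaptor, and general misfolding would more naturally bring up Hsp70 or J-domain proteins. Unless those crowd the list, I'd rank this below a real interaction. SGT1's established role in immune receptor stability also makes it a sensible partner.

We can therefore read this as good evidence of a reproducible two-hybrid interaction, and put SGT1a and SGT1b at the top of the shortlist. We'd rescue the plasmids and retransform them with SRFR1, empty pGBKT7 and an unrelated bait, expecting growth only with SRFR1. The overlap between inserts may suggest the binding region. Direct binding and a shared role in immunity would still need purified proteins, plant co-immunoprecipitation and genetics, but the screen would have done what you wanted.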